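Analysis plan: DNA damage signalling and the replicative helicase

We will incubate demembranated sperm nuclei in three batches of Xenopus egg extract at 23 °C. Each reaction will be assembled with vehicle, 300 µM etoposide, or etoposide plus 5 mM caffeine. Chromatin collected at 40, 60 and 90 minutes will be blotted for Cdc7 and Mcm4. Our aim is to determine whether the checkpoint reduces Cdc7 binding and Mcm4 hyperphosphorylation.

We will amend the schedule so that etoposide follows sperm by about 30 minutes, once nuclei have formed. Given together with sperm, it traps topoisomerase II on decondensing chromatin, stunts nuclei and lowers bound Cdc7 independently of the checkpoint.

Caffeine rescue of Mcm4 after time-zero dosing will establish only that the checkpoint is necessary. Because Cdc7 is normally in excess, losing hyperphosphorylation probably takes both the Cdc7 shortage and checkpoint-driven dephosphorylation.

Findings differ between laboratories, so we will compare 0-, 15- and 30-minute additions, with and without caffeine, checking nuclear size, Cdc7 and checkpoint activation.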